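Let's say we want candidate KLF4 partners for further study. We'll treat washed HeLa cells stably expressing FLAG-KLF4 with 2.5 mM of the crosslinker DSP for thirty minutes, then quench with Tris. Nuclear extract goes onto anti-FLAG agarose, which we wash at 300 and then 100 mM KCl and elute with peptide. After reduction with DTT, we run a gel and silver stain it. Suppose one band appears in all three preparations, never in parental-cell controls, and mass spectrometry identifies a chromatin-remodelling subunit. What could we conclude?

We would read this as a remodelling subunit that reproducibly co-purifies with FLAG-KLF4. Its absence from parental controls argues against binding to the antibody or agarose, and crosslinking before lysis lets us retain associations present in intact cells.

We might wonder whether tagged, overexpressed KLF4 captures something that the native protein would not. Extra KLF4 can favour weak associations, which would matter if we were claiming an established complex at normal abundance. Here we are only choosing candidates to study, and a chromatin remodeller is a plausible partner for a transcription factor, so that possibility gives us no reason to drop it. Because DSP links neighbouring proteins, we would describe the association without implying direct contact.

The straightforward reading holds. We have a good candidate KLF4 partner, associated directly or through a larger complex, and we can take it forward to reciprocal co-immunoprecipitation of the endogenous proteins and tests of its role at KLF4 target genes.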